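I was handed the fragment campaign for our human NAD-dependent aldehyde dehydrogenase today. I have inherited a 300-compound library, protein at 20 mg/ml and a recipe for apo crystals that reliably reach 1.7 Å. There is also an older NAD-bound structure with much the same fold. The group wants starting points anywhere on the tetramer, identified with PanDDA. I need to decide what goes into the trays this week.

Reusing the recipe is tempting, but what holds the cofactor loops still? If they settle differently in each crystal, PanDDA will flag those differences and I will spend weeks inspecting false events. Good resolution won't protect me.

I'll compare the structures near the NAD site for gaps, weak density and raised B-factors. Unless the apo loops are clearly just as ordered, I'm co-crystallizing. Even with hits welcome anywhere, I can spare a pocket whose ligands would probably bind other dehydrogenases too.

So I'll add 5 mM NAD to the protein, with no substrate or inhibitor. I want L/(L + Kd) over 95%, taking L as the free NAD after dilution in the drop. A mock soak will tell me whether the cofactor stays put or must go into the soaking solution as well.

This approach rests on limited experience, so I'll pilot about 40 solvent-only crystals and a handful of fragments. If the same loops keep lighting up, I'll finish the ground-state model and, failing that, rethink the protein state before spending the library.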